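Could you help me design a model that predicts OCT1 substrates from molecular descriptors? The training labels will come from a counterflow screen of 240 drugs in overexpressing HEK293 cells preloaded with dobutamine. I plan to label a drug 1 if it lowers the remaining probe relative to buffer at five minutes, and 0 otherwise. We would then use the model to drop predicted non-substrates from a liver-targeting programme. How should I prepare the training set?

A true substrate can raise the remaining probe in this assay. Sumatriptan at 10 µM roughly doubles dobutamine retention in these cells, probably by inhibiting export through OCT1. Your rule would label it 0 and teach the model that mistake.

Keep each drug's treated-to-buffer ratio, including values above one, and run similarly loaded empty-vector cells alongside. Assign 1 where faster release depends on OCT1. Leave the rest unlabelled until you have compared their direct uptake in expressing and empty-vector cells. Train only on resolved labels, and let no counterflow result alone supply a 0.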